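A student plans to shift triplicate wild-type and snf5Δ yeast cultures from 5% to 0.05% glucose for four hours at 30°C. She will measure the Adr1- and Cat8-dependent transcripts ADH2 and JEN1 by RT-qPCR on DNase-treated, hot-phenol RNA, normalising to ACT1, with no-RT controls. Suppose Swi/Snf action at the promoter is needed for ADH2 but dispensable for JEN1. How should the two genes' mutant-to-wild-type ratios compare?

The obvious reading is that ADH2 will have a mutant-to-wild-type ratio well below 1, while JEN1 stays nearer 1. Low glucose derepresses both genes in the wild type, but without Snf5, the promoter that needs Swi/Snf remodelling cannot open properly.

What could undo this is that the deletion affects the whole cell. The mutant grows poorly and might have altered ACT1 levels or less active Adr1 and Cat8. A change in ACT1 multiplies both ratios by the same factor, so it cancels when they are compared. A shortage of the shared activators could lower JEN1 even though its promoter has no need for Swi/Snf. However, ADH2 depends strongly on those activators too, and would suffer that loss on top of its remodelling defect. Erasing the difference would take a near-complete failure of derepression, or an indirect effect that hit JEN1 much harder.

The expected ordering therefore holds: ADH2's ratio should be clearly lower than JEN1's, although JEN1's need not be exactly 1.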